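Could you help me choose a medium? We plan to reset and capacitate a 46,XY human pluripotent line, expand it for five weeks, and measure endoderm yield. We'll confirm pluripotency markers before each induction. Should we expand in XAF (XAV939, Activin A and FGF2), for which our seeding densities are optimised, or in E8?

Most people would ask whether the cells will drift into differentiation, but your marker checks will catch that. A less obvious question arises whenever a freshly acquired state must survive weeks of growth, since continuing the treatment that produced it may not sustain it.

In female cells, that state is X inactivation. Despite continued Wnt inhibition, they lose XIST clouds and H3K27me3 domains faster in XAF, for reasons unknown, and so belong in E8. But that loss requires an inactive X to begin with. Your line has a single X, which stays active throughout, so there is nothing to erode.

Expand in XAF and keep your established seeding densities. Switching to E8 to preserve X inactivation would gain you nothing with this line.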